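What does a falling signal on a binding sensor mean? Usually, ligand is letting go. But some enzymes, crowded on the chip, probably assemble and cut their ligand, and the departing pieces are counted as dissociation too. When two processes feed one reading, the one that gets the credit is exaggerated.

**Worked case**

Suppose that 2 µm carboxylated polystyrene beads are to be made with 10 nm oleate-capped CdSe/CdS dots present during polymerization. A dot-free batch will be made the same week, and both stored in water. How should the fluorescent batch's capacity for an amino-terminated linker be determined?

Here too, the obvious reading has several sources. The sensor registers all departing mass, and a titration registers all accessible acid, apparently including oleate groups that no linker can reach. Capacity would be overstated.

The dot-free batch is no substitute, for a reason peculiar to these beads. Dots accumulate at the surface, probably binding its carboxyls. Roughly two-thirds of capacity may survive this route, and a third after loading by swelling, even as titration values climb.

Capacity must therefore be measured on loaded beads, by binding a reporter and releasing it into solution. Activate 5 mg with EDC/sulfo-NHS, saturate overnight with N-APPA at pH 8, wash, and cleave for 45 minutes with 4 mM TCEP. Pool the bead-free supernatant with two washes and read its blank-corrected absorbance A at 343 nm. In a 1 cm cell, nmol/mg equals 125AV/m, with V in mL and m in mg.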